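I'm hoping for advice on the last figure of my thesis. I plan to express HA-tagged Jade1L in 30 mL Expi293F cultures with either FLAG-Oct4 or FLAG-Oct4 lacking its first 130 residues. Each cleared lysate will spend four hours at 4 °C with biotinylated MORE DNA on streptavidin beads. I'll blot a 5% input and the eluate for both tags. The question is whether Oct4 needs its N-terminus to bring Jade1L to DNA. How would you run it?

Most people would keep everything cold, add a protease inhibitor tablet, and trust a healthy input band. However, your truncation appears to be selectively degraded in Expi293F lysate while the beads incubate. Your input is taken before that happens, so a missing protein could pass for a poor binder.

Before the beads go in, add MG-132 to 20 µg/mL in every lysate, controls included, along with the usual cocktail. It appears to prevent the loss. Use 2 µL of a 10 mg/mL DMSO stock per millilitre, and put the same concentration in your dilution and binding buffers. Bind in 100 mM KCl and wash three times at that salt concentration.

Expect unequal HA inputs anyway, since full-length Oct4 lowers co-expressed Jade1L and the truncation does not. Add a Jade1L-only culture too, because Jade1L binds MORE beads weakly without Oct4. For each sample, divide bound HA by input HA and subtract the ratio for that control. Build your figure from these corrected values, using reactions below saturation that recover similar amounts of FLAG-Oct4.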